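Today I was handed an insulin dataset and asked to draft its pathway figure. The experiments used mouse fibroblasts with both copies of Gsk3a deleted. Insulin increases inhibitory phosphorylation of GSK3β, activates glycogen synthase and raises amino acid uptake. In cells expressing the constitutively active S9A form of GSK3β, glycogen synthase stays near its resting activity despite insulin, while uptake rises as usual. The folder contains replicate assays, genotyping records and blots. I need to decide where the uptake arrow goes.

My first job is to compare the kinases that insulin inhibits in these cells with the kinase that the construct restores. Mammals have two GSK3 genes, and insulin normally inhibits the products of both. This line lacks Gsk3a, which leaves GSK3β, and that is the one supplied.

In wild-type fibroblasts I would hesitate. Insulin would still inhibit GSK3α in the presence of the construct, so uptake could be responding through that isoform. I would then knock down each isoform separately and test their shared regulator, AKT, before placing uptake outside the family. With no GSK3α present, that explanation is unavailable, and I do not need those experiments for this figure.

I can therefore read the rescue in the ordinary way. The glycogen synthase result shows that S9A works during treatment, and uptake rises even though GSK3 activity is maintained. I will put glycogen synthase downstream of GSK3β and give amino acid uptake its own arrow from insulin. The legend will state the genotype and limit the conclusion to this line.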